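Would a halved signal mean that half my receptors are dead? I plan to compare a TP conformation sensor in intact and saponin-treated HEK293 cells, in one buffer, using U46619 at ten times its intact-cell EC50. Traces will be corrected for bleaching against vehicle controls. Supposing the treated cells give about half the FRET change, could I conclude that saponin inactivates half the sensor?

Bleaching would be most people's first suspect, but your controls cover it. The weak point is assuming that a dose which nearly saturates one preparation will saturate another. Altering a protein's surroundings can alter its binding, and one dose cannot distinguish fewer working molecules from fewer occupied ones.

In your treated cells, a tenfold higher EC50 would cut the response from 91% to 50% of maximum with every sensor still functional. You would report damage that wasn't there.

Prostanoid receptors can lose affinity on disruption despite matched buffer. Allow five- to tenfold for sensors after saponin, and 10- to 30-fold in membranes. There is no known mechanism, and reports conflict, so check your own cells. Follow your dose with 300 and then 1,000 times the intact EC50 on the same sample, solubility permitting, in both preparations. If the raw amplitudes level off at the same value, the deficit was in potency. Consider inactivation only if the plateau itself is lower.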